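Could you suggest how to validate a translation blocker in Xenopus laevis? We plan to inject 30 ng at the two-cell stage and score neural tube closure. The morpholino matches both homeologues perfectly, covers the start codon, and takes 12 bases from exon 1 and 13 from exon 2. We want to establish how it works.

Escape by the second homeologue is the usual concern, but yours matches both. I would look instead at the fact that your target is assembled during processing. A reagent aimed at a finished molecule can also cling to pieces of its site in the precursor, where it probably hinders the machinery that joins them. Here each piece borders a splice site, so you could credit an open neural tube to blocked translation when the message was never properly made.

A junction-spanning morpholino can cause intron retention with only about 12 consecutive bases paired, though how often is unknown. One lying wholly inside an internal exon can cause skipping, even at the start codon. Run RT-PCR on neurulae given 30 ng, with primers in exons 1 and 2, adding one in exon 3 if exon 2 is internal. Look for longer and shorter products. Accept a longer band only if it survives DNase, needs reverse transcriptase and is enriched over control-injected siblings, and then sequence it.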